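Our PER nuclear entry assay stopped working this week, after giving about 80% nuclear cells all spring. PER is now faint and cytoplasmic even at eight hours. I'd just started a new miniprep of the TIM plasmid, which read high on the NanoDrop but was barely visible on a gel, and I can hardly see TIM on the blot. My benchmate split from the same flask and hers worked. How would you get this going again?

The new TIM miniprep is almost certainly the problem. A high NanoDrop reading with a faint band means that much of the absorbance isn't plasmid, usually because of RNA carryover. You've been transfecting too little TIM, and without it PER is unstable and stays cytoplasmic. Your benchmate's result largely clears the cells.

Make a fresh prep from a single colony on a fresh selective plate, ideally a midiprep. Use resuspension buffer with fresh RNase A, since old or missing RNase would spoil this one too. Measure it with a DNA-specific dye such as Qubit, or against a ladder after linearising, and confirm it with a diagnostic digest.

Meanwhile, borrow your benchmate's TIM plasmid, or use any left from spring. Transfect it beside the suspect prep with your own PER, at your usual amounts, then blot for TIM and score at eight hours. If TIM and nuclear PER both return, you have your answer and can bin the bad tube.

If the borrowed DNA works but your fresh prep doesn't, sequence the whole plasmid and retransform from the working stock. If neither works, swap in her PER plasmid and transfection reagent one at a time, and induce alongside her.

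Once it's running, freeze a few aliquots of the good prep as a reference for testing each new batch.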